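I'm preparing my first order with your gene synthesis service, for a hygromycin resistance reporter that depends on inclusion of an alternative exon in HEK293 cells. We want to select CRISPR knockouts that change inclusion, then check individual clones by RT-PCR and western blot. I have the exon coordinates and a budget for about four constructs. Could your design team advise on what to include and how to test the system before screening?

We'd suggest four constructs: the reporter, a forced-inclusion control, a splice-site mutant that forces skipping, and a reverse reporter in which skipping gives resistance, since selection only recovers knockouts that increase resistance.

Include about 300 bases of each flanking intron, and engineer the exon so skipping shifts the downstream hygromycin gene out of frame. Add an epitope tag and an in-frame, 2A-linked GFP, which should quantify changes better than westerns. Survival can require very little protein, so a weakly included exon may select well yet give barely visible bands, even in resistant clones.

Integrate at single copy, check RT-PCR and western signals against the forced-inclusion control, and titrate hygromycin from roughly 50 to 800 µg/mL against both controls. If only forced inclusion gives clear inclusion bands, validate clones by exon-junction qPCR or with a version tuned to intermediate inclusion. Pilot a known regulator's knockout if possible, and check hits on the endogenous exon.

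Please send the coordinates, genome build and baseline inclusion with your order.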